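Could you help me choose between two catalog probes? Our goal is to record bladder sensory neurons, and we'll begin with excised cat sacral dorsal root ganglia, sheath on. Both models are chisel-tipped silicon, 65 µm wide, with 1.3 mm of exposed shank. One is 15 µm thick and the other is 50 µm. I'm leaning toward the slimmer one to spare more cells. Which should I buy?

A quick pinned-tip calculation would overrate the slim probe at about 37 mN. Such thin shanks often buckle or break on this sheath despite severalfold calculated margins.

Compare them with the tip treated as free. Use P = π²EI/(2L)², where E is 169 GPa, L is exposed length and I is width times thickness cubed over 12. Aim for at least three times the penetration force, which is roughly 10–30 mN. The slim probe gives only 4.5 mN, while the thick one gives nearly 170 mN, comfortably above even a 90 mN target. Buy the 50 µm model.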